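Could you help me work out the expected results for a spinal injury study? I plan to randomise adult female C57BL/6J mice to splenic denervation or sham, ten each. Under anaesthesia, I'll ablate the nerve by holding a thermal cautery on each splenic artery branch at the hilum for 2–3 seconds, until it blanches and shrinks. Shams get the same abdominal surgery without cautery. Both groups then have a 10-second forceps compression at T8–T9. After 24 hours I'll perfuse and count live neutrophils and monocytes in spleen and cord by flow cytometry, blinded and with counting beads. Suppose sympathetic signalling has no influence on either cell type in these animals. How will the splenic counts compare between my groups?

Consider what a monocyte in the spleen experiences when you apply the cautery. The nerves run along the arterial branches, and a vessel that small which blanches and shrinks has been coagulated. Because you treat every hilar branch, and these are essentially end arteries, most of the spleen loses its blood supply. Oxygen runs out within minutes, cells die over the following hours, and circulating replacements cannot readily get in. Meanwhile, sham spleens stay perfused.

Heat spreading into the neighbouring spleen would injure only a small rim, which matters little by comparison. Small gastric collaterals may rescue a pole, and neutrophils may gather at surviving margins, but this is unlikely to replace the cells lost across the organ by 24 hours.

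Expect substantially fewer live monocytes, and most likely fewer live neutrophils, in the cauterised spleens, even with no sympathetic influence. The spleens will probably be discoloured and infarcted, with poor viability and poor clearing on perfusion. The difference could be mistaken for nerve-dependent mobilisation, and cord counts could also shift because you have damaged a leukocyte reservoir. I would instead strip the nerves or apply 6-hydroxydopamine locally while sparing the arteries, then confirm both preserved blood flow and noradrenaline depletion in a pilot.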